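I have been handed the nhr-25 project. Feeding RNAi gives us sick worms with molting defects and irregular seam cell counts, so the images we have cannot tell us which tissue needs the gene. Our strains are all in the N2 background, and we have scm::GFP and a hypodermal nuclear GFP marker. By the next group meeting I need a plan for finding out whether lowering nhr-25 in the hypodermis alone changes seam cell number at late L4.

A hairpin expressed in the hypodermis can strongly silence GFP there while the adjoining seam stays bright, even with systemic RNAi intact. If I assumed that both tissues would go dark, I would discard a workable experiment. I will start in N2 and expect local knockdown.

The promoter is my main decision. Native dpy-7 is weakly active in dividing seam cells and might silence my gene in the very cells I count. I want dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis, and which is apparently the version that spares seam GFP. After it I will place an outron, a sense exon fragment, an intron spacer, the antisense fragment and the p10 3′UTR.

The evidence for sparing is only qualitative, and other labs' results on spread are mixed, so I will check a GFP hairpin against both markers first. I will set each tissue's exposure on non-carrier siblings and keep it for carriers. If the seam dims, I will retest in a sid-1 mutant, where recovery would indicate transport. If it stays bright, I will build the nhr-25 version and count.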